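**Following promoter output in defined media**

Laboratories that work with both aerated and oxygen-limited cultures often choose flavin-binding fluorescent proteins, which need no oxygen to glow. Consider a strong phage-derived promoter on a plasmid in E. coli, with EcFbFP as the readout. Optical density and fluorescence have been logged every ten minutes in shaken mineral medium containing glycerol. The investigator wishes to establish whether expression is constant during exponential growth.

In balanced growth, a constant promoter should yield constant fluorescence/OD. EcFbFP and PpFbFP can violate this expectation when strongly expressed in minimal medium, more markedly with glycerol than glucose. Their signal declines partly through degradation and perhaps because synthesis outpaces the flavin supply. The ratio alone can thus suggest a shutdown that never occurred.

The remedy is to choose iLOV and validate it in living cells, since good flavin loading in a purified protein does not guarantee faithful reporting. Construct iLOV and YFP strains that are otherwise identical, and grow them aerobically in the intended medium. Read iLOV at 450 nm excitation and 495 nm emission. For each reporter, subtract the fluorescence/OD of nonexpressing cells and fit the logarithm of the result against time within exponential growth.

Assign a trend to the promoter only when YFP reproduces it. Where the profiles differ, blot equal biomass from three time points to distinguish falling protein from dark protein. These recommendations rest on limited strains and promoters, and anaerobic measurements need their own comparison with mRNA.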